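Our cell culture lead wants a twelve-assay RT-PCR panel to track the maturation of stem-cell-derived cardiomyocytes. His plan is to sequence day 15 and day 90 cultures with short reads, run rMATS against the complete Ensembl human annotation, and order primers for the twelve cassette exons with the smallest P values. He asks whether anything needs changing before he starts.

The annotation covers the whole body, while the cultures express only part of it. Unexpressed isoforms can add both real events and nonexistent structures to rMATS results, even at very small P values, so some primers might be wasted. He should repeat the run with isoforms expressed on either day, match coordinates, and examine about 20 hits unique to the complete annotation for split reads at both inclusion junctions and the skipping junction. If extras are scarce or supported, he can order. Otherwise he should choose markers with EventPointer BAM, which makes fewer false calls under these conditions.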